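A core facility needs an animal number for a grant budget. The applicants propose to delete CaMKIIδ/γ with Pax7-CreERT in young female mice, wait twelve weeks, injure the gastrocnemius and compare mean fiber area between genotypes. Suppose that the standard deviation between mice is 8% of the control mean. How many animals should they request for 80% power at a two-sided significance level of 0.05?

Each group needs approximately n = 16(s/d)² mice, where s is the standard deviation and d is the deficit. That deficit depends on the protein that cells lack during repair. Quiescent satellite cells can retain CaMKII three months after tamoxifen, so one injury may yield a misleadingly small d. Halving d quadruples n.

It follows that protein status must be settled before sample size. Assay recombination and CaMKII in freshly sorted cells from uninjured and once-regenerated legs, with controls, after correcting any poor deletion or purity. If protein declines only with regeneration, pilot two injuries, eight weeks apart, against one.

Fourteen days after reinjury, expect fiber area in such females to be roughly 10–15% below controls, with knockout nuclei in both fibers and satellite cells. Taking the lower figure gives n = 16(8/10)², which rounds up to 11.

Budget provisionally for two injuries with 11 mice each in the knockout, Cre-negative and Cre-only groups, and add animals for the protein check, the pilot and a cohort examined before reinjury.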